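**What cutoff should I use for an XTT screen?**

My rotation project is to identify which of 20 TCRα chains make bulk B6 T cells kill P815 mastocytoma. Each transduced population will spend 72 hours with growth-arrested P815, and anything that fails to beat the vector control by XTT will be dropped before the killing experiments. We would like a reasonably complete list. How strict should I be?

**Best answer**

P815 is your only stimulator, and that matters more than the cutoff. With B6 cells, metabolic proliferation against this tumor misses roughly one killing chain in two. The missed chains respond to splenocytes sharing its H-2d haplotype, so set up mitomycin-treated DBA/2 splenocytes alongside it. You need both, since the spleen wells can overlook a killer too. Advance anything significantly above its own background and the untransduced and vector controls on either plate. Build your final list from a direct assay of P815 killing, with a syngeneic tumor to check specificity.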